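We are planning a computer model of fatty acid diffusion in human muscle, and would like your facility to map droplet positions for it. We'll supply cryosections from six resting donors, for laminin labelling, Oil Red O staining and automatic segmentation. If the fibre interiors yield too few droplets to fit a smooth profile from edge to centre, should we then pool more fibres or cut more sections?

Before doing either, we would question the sparseness. A map of detected objects is also a map of where they are easy to detect. If that varies across the specimen, collecting more gives you a smooth curve of the wrong shape.

Oil Red O tends to find only about half the droplets that BODIPY 493/503 finds, sometimes fewer, and its signal is weighted towards the outside of the fibre. Its background may swallow droplets, while membrane lipids may add signal at the boundary. Your model would then start with too much fuel near the surface, and every simulation would inherit that.

An interior that looks poor in lipid with Oil Red O needs confirmation by another method. Send us adjacent sections, which we'll fix and stain with BODIPY for 20 minutes, protected from light. We will image within a day, because your model depends on counts and those can decline in older preparations. We'll segment at uniform thresholds and compare the two profiles. Prefer the BODIPY one, and check it by electron microscopy if your predictions hinge on its exact shape.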